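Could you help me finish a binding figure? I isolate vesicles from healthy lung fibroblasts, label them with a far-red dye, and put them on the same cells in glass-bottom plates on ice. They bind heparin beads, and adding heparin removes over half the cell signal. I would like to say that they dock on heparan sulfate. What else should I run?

Remove the heparan sulfate directly, and prepare for binding to rise. It can act as a barrier even when heparin competes well.

1. Treat cells for one hour at 37°C with heparinase I at 1.2 milliunits/mL and heparinase III at 0.6. Run mock and chondroitinase wells, and verify digestion by immunostaining and a known heparan sulfate-dependent ligand.
2. In another arm, digest vesicles overnight at room temperature at half strength. Repurify them and their mocks by size exclusion, confirm loss by ELISA, check size and brightness, and equalize counts.
3. Take most care over gain. Choose it on digested pilot wells, keeping 0.1 to 5 times control linear. Either digestion may yield about 2 to 2.5 times the signal, which control-based settings could flatten.
4. Bind 5 × 10^10 vesicles/mL for an hour at 4°C, wash, fix, and compare fluorescence per nucleus across independent paired runs.

Claim docking only if binding drops, and describe a barrier if it rises. Results elsewhere are mixed, so check your lung cells before writing either sentence.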